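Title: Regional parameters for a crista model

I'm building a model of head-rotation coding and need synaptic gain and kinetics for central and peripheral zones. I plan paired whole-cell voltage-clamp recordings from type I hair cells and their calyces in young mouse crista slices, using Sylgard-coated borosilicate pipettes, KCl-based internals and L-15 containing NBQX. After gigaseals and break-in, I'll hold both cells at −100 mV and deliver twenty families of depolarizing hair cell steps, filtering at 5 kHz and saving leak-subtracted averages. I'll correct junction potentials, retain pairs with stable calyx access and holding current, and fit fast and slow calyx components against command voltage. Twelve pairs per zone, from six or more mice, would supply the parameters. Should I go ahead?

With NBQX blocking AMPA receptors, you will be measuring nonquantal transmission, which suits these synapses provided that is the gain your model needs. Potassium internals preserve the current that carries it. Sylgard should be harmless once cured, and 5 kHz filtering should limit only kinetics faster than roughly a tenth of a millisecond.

Your acceptance criteria, however, follow only the calyx. What would you record if the hair cell seal failed partway through the twenty families? The response would not necessarily vanish. An open pipette full of KCl would remain beside the calyx, and 100 mV across roughly 10 MΩ changes its current by about 10 nA. Positive-going commands would increase potassium delivery from the tip. The calyx could then show an immediate electrical jump followed by a slower inward current as potassium builds up, both graded with the command and insensitive to NBQX.

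Those are the two components you intend to fit. Calyx access and holding current could remain acceptable, while subtraction would remove the large linear current that betrays the failed electrode. Averaging would then blend false responses with real ones, and if seals last better in one zone, you could infer a regional difference that does not exist.

I would go ahead only after two changes. First, save every unsubtracted sweep from both cells, with ±10 mV hair cell test steps around −100 mV in each family. Second, fit only families in which the hair cell retains a stable holding current, membrane capacity transients, and voltage-gated activation with tail currents. Exclude any with lost transients or a straight current-voltage line through the origin, however convincing the calyx response looks.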